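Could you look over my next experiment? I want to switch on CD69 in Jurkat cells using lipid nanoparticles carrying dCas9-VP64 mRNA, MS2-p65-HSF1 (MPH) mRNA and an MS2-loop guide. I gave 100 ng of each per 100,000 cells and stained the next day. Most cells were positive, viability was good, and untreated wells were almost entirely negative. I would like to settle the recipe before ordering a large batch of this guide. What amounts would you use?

Most people would dilute the whole mixture, or perhaps cut MPH to a fifth. Dilution preserves the ratio, and that cut still leaves about 30 times the suggested MPH proportion. Excess MPH can activate a promoter without a targeting guide, so your staining is inconclusive about this guide. Hold the order.

Start near 0.8 : 0.00625 : 1 by mass, which for your wells means 80 ng dCas9-VP64, 0.6 ng MPH and 100 ng guide. Package the RNAs separately. Keeping the other two fixed, dilute MPH from 100 ng to 0.1 ng, and include zero. Run your guide beside a scrambled MS2-loop guide at every dose, because untreated wells cannot expose MPH background.

Subtract the scrambled percentage of CD69-positive cells from the targeting percentage. Take the lowest MPH dose that nearly maximises this difference while scrambled wells resemble untreated ones. Then co-encapsulate at that ratio, titrate total RNA and check the scrambled guide again.

The starting ratio rests on limited reporter work, so let your own titration decide the recipe.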